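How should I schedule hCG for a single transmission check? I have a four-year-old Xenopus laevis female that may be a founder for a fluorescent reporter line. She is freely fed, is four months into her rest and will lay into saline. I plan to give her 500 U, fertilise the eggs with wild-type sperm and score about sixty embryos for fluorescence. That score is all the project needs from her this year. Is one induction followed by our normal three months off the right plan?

Best answer: Yes, your plan fits the job.

The schedule deserves a rethink when egg supply is limiting, or when you want to keep fewer frogs. A rested female given another 500 U of hCG seven days after the first lays roughly as many eggs again, so two inductions ahead of the three-month break nearly double her output per cycle. In return she undergoes another procedure and a higher, temporary peak in corticosterone. A smaller share of the second clutch cleaves too, although the repeat injection may not be to blame.

What settles your case is that you want about sixty embryos, once. An ordinary clutch contains hundreds to thousands of eggs, which covers that comfortably. A further clutch would put her through another ovulation for eggs you would throw away.

Induce her once, collect the eggs and fertilise a few hundred to allow for ordinary losses. Keep the cleaving embryos and score them when the reporter should be visible. Then return her to her tank for the full three months.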